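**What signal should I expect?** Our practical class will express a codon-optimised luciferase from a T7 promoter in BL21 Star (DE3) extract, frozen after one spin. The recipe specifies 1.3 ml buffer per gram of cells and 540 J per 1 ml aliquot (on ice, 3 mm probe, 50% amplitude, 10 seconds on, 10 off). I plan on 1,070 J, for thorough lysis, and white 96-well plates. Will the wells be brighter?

**Best answer:** Rare codons are the usual worry with a foreign gene, but yours is already optimised. I'd look instead at doubling an input in the hope of getting more out. Beyond some point, the side effects of a stronger treatment can outgrow its benefit. In yeast engineered to destroy a chosen protein on cue, overproducing the receptor that directs destruction can leave more protein behind, possibly because the surplus keeps target and machinery apart.

Ultrasound is what you would be oversupplying, and the recipe already sits at the optimum. Expect dimmer wells.

Changing the energy also changes whether you can freeze straight away. That works at 540 J/ml, but at 1,070 J/ml even T7-driven expression gains from a run-off incubation. If you keep the higher dose, give the clarified supernatant one hour at 37°C, spin again at 12,000 × g for 10 minutes at 4°C, and freeze the new supernatant. How much activity returns is uncertain, so for the class I'd use 540 J and omit the incubation.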